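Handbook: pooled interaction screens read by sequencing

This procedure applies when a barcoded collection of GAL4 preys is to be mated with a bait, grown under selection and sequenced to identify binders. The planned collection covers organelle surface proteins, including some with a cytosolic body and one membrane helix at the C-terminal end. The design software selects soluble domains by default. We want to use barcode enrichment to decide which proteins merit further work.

Barcode counts rise when a cloned prey activates the reporters, so they describe only the portion cloned.

1. Include tail-anchored preys intact, fused at the N-terminus. Lettuce LsNAC069 interacts selectively in this form, its anchor region presumably aiding contact with partners.
2. Barcode a matching deletion ending before each helix. Anchorless LsNAC069 loses even plant-confirmed partners, and other proteins might too.
3. Retest discordant pairs with negative controls and blots, since poor expression also prevents growth.
4. Override the software default, and reject no protein on its fragment's counts alone.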